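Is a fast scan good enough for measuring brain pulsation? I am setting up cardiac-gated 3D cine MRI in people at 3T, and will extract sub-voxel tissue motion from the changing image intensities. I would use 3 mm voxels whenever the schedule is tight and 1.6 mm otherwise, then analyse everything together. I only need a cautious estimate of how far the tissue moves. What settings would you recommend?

Use 1.6 mm isotropic every time. The fast scan will not give you the cautious estimate you want. With 3D q-aMRI, which applies phase-based optical flow to human brain cine, voxels coarser than about 1.8 mm yield larger displacements than finer ones. People scanned on busy days could appear to have livelier brains.

This is probably because large voxels mix tissue with fluid. The algorithm assumes that material keeps its brightness as it moves, so it can mistake other intensity changes for motion.

Padding to a common matrix and smoothing over the same physical distance are enough for visual comparison between 1.2 and 1.8 mm, but 3 mm scans still read higher afterwards. You also can't divide the excess out, as its size isn't established.

Save a single protocol on the scanner, apply identical processing settings to every participant, and report the result as apparent displacement. Leave any 3 mm scans out of the combined analysis. When there isn't time for the 1.6 mm scan, rebook the participant.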